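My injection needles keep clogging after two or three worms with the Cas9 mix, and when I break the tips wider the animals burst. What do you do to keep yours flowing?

Spin the mix hard just before loading and keep the tips fine. The usual culprit is aggregated Cas9 or other particles, and a wider tip just trades clogs for burst worms. I'd work through these in order.

1. Clear the mix. Spin at 13,000 g or more for 10 minutes, move the top portion to a clean tube, and load about 0.5 microlitres into a dust-free filament capillary. Respin during long sessions.
2. Keep the Cas9 soluble. It can precipitate in low salt, especially without its guide, so combine Cas9 and guide for 10 to 15 minutes at 37°C before adding water and donor. A final 0.25 micrograms per microlitre is usually plenty. If you need much more, include about 150 mM KCl.
3. Clean up the DNA. Column fines and carried-over beads block tips, and concentrated DNA is viscous. Spin the stocks, and try about 25 ng per microlitre of double-stranded donor or 100 of an oligo.
4. Keep debris off the tip. Let worms crawl on an unseeded plate first, and use fresh oil. Maintain slight positive pressure and give a clearing pulse between animals.

To find the source, inject a few worms with filtered buffer alone. If that keeps flowing, the mix is at fault. If it clogs too, look at bacteria, dusty capillaries or an overly long taper.

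When a needle blocks, pulse while stroking the tip gently along the pad. If that fails, brush it against a coverslip edge once to remove the smallest possible chip, then replace it if it still won't flow. Loading three or four needles at the start makes that painless.

If animals still burst with a fine tip, they are probably too dry or overfilled. Mount one or two young adults at a time, enter at a shallow angle, stop once the gonad fills, and get them into recovery buffer promptly.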